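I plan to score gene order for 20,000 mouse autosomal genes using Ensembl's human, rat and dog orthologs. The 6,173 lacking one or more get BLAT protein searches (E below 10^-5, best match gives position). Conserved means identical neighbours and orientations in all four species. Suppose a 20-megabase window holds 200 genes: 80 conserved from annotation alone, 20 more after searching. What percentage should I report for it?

Consider what happens to one mouse gene that lacks an annotated dog ortholog. Its protein is searched against the dog genome, and it takes the position of its best match. That may be a true ortholog missed by annotation, a paralog, a pseudogene or merely a shared domain. The gene then faces a much harder test, because it must lie between the same two neighbours, in the same orientations, in all four species.

The first concern is that the expectation-value cut-off admits false matches. It could certainly change how many of the 6,173 genes receive a position. However, real orthologs among these mammals usually match far more strongly than 10^-5, and changing the threshold only admits or removes a best hit without changing which hit is best. A spurious match has roughly 20,000 gene intervals in which to land and will very rarely find the right one. To bring this window down even to 45%, half of the 20 additions would have to be false, which chance placement cannot plausibly achieve.

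The second concern is a match to a close relative. A distant paralog or processed pseudogene will normally fail the neighbour test and may spoil the score of adjacent genes, causing some undercounting. Tandem duplicates could occasionally pass, since they lie in the right neighbourhood, but they still need matching order and orientation throughout. This would deserve attention if the additions were concentrated in one family cluster, and nothing given suggests that. Gaining 20 is also reasonable when roughly 60 genes in an average window of this gene count need searching, especially as one recovered ortholog can restore its neighbours' scores too.

The window should be reported as 50% conserved, or 100 of 200 genes, with a note that 40% came from annotation alone and ten percentage points were added by searching.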